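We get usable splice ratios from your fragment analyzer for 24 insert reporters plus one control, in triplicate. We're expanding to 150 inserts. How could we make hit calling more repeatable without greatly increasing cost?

I'd put the extra effort into controls, because with only one, its noise and any activity of its own affect every call.

1. Include about six unrelated, length-matched neutral inserts and a known active one on every plate, with duplicate wells of each. Screen the neutrals and their junctions for intronic as well as exonic motifs, since even published controls can shift splicing.
2. Screen all 150 in two independent transfections on different days, changing well positions. Skip technical replicates, which add little.
3. Calculate inclusion from molar peak values, keep PCR cycles fixed, and subtract each plate's neutral median.
4. Set the threshold beforehand, for example 10 percentage points and three standard deviations among the neutral sequences, in the same direction both times. Your existing triplicates and first control plate will show whether that's realistic.
5. Retest the best 20 or so in triplicate from fresh plasmid preps.

If you expect further expansion, price barcoded amplicon sequencing, which often becomes cheaper at several hundred samples.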